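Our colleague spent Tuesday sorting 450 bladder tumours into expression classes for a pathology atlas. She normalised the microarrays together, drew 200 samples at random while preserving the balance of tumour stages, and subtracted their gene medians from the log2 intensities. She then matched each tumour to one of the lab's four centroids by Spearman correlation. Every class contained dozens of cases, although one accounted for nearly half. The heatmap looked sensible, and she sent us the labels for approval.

The labels need another pass before approval. A convincing heatmap cannot show whether a different draw would give the same answer. Wherever classes overlap, a slight change in centring can swap a tumour's first and second choices, however carefully stage was balanced.

She should use her present labels to divide all 450 tumours into four groups. For each gene, she should calculate the four group means from the original log2 intensities and set the new centre to (m1 + m2 + m3 + m4) / 4. She can then subtract it from those original intensities and match to the centroids again. Whole-group means respond only weakly to a few exchanged members, and equal weighting limits the largest class to a quarter of the influence.

Support for this approach comes from breast cancer, and the gain in bladder tumours is uncertain. She can measure it by starting from ten different draws and comparing pairwise agreement among first-pass labels with that among second-pass labels. The atlas should mark remaining switches and close calls as ambiguous.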